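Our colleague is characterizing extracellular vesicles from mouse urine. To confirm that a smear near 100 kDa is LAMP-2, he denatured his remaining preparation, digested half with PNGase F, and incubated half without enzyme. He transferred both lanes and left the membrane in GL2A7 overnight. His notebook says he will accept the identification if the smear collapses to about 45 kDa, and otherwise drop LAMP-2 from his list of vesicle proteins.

Review: This rule could make him reject a correct identification. GL2A7 has been reported to stop detecting mouse LAMP-2 after PNGase F, so the treated lane will probably be empty even if the protein is plentiful. The epitope might need a glycan, or it might be disrupted when the enzyme converts glycosylated asparagine to aspartate. The mechanism is unsettled.

The essential correction is to reprobe with an antibody shown to recognize deglycosylated mouse LAMP-2. A cytoplasmic tail antibody is a good candidate, provided the vesicles contain the isoform it binds. A high smear in the mock lane and a band around 40-50 kDa in the digest would support his identification.

He should also probe a control glycoprotein, such as CD63 with EPR21151, which tolerates digestion. A strong, shifted CD63 band argues against general degradation or failed transfer. If the mock LAMP-2 signal is missing too, he should investigate handling and proteolysis.

Evidence about GL2A7 is limited and laboratories disagree, so he should image the current membrane first and compare the two LAMP-2 antibodies on his own vesicles.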